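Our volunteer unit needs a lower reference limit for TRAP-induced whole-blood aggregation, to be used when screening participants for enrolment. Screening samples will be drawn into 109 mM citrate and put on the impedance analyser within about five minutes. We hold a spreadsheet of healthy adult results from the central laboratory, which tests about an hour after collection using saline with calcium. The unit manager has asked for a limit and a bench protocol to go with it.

1. Fix the interval at five minutes and log it for every tube, because the diluent and the limit both depend on it.
2. Specify plain 154 mM NaCl. Saline with 3 mM CaCl₂ helps at 30–120 minutes, but its TRAP response runs about 30% lower in fresh blood. Plain saline is already at full response and apparently overtakes it.
3. Confirm this locally, since the evidence is sparse. Run both diluents on split samples from several donors at five and 30 minutes, and calculate the mean paired difference and its confidence interval at each time.
4. Do not derive the limit from the spreadsheet. Copying the central laboratory's recipe and limit would wrongly flag healthy people whose blood had simply not rested.
5. Collect new reference values under screening conditions so that they are comparable. Incubate 300 µL each of blood and warm saline for three minutes at 37 °C, add 20 µL of 1 mM TRAP-6 and record the six-minute area.
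6. Estimate the 2.5th percentile from an adequately sized healthy group. Label it with the tube, diluent, agonist and interval, since it holds only for those.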